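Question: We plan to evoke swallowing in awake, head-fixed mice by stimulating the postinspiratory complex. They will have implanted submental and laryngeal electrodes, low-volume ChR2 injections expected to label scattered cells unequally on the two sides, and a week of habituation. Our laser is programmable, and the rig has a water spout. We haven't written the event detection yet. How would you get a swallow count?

Best answer: Start from the fact that you will be exciting a scattered subset of the neurons that set off an ordered movement. A subset can sometimes rouse the muscles without establishing their order. A simple coincidence detector on your two channels would accept such activity and report too many swallows.

Under anesthesia, there is tentative evidence of exactly this. Sparse, uneven expression can activate both muscle groups, but the laryngeal peak leads, and the bursts are restricted to the pulse and grow longer with it. It hasn't been established in awake mice, so treat it as something to test.

Record swallows at the spout to learn each animal's normal peak order, taking care to distinguish them from licking. Then interleave five pulse widths spanning 40 to 200 ms, about 25 times each. Have the software extract the signed interval between peaks, burst duration, and whether activity continues after the light.

True swallows should match the drinking order, outlast brief pulses and vary little with width. Create a separate output class for reversed bursts that follow pulse width, besides classes for mainly laryngeal activity and no response, and leave it out of the swallow total.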